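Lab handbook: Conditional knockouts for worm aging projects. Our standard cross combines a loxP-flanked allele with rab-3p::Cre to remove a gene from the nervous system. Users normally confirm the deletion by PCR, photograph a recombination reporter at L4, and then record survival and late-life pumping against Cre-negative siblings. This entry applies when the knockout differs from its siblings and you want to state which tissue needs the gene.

1. Score the recombination reporter on adult days 1, 5, 10 and later. This is the essential step, because rab-3 transgenes can start working in the gut around day 5, and any resulting deletion is permanent. L4 photographs precede this, whole-worm PCR cannot locate it, and Cre-negative siblings cannot display it.
2. Compare with nontransgenic worms of equal age, especially at the posterior intestine, because autofluorescence rises in older animals.
3. Test your own allele in dissected old intestines, with Cre-negative samples alongside. Loci recombine with different efficiencies, so a negative reporter is insufficient. Avoid carrying over neurons.
4. Delete the gene with intestinal Cre and repeat the assays. A matching phenotype makes leakage a possible explanation, though neurons may share the role. No phenotype despite verified loss points toward neurons.
5. Name neurons alone only if deletion stays restricted or other tissues are independently excluded. Otherwise report "neurons, intestine or both." The warning rests on a few reporter and RNAi lines, so your Cre line may behave differently.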